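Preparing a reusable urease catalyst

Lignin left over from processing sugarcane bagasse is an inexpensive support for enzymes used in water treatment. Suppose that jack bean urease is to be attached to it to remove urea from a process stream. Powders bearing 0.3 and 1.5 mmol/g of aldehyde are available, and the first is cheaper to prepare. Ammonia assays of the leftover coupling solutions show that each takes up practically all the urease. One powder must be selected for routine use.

Complete uptake despite a fivefold difference in aldehyde content hints that the lignin may be binding protein on its own. Such adsorption can inactivate an enzyme, and a sparsely modified powder probably offers more hydrophobic surface on which it can happen. The 1.5 mmol/g material is therefore the better starting point, despite its capacity to form more bonds.

Immobilization yield, defined as (offered activity − supernatant activity) / offered activity, cannot separate these powders because it counts inactivated enzyme as a success. Instead, load them equally for equal times, wash them, and select by ammonia production rate per gram of solid. Divide bound specific activity by free specific activity to find the recovered fraction.

To detect adsorption, repeat the coupling with powder whose aldehydes have first been reduced by sodium borohydride. Heavy binding here, combined with high yield and low recovery, calls for a hydrophilic layer such as polyethyleneimine.

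The preference for dense functionalization rests on limited evidence, which makes the direct assay essential. Some enzymes remain almost inactive even on coated lignin and require a different support.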